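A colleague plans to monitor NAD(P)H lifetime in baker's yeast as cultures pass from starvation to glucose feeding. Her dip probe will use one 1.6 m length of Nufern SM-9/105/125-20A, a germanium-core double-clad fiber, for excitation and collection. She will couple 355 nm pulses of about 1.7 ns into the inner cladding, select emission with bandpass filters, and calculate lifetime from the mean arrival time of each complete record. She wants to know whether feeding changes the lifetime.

Cut the early pulse out of each record before calculating anything. With this fiber and launch, the probe's own fluorescence arrives roughly 16 ns ahead of the yeast's. It may come chiefly from ultraviolet light entering the core at the input, though the cut works equally well if nearby material contributes.

Her bandpass filters will admit any fiber emission within the NAD(P)H band. Left in the record, it adds intensity and pulls the mean time forward. Even a twentieth of the light arriving 16 ns early removes 0.8 ns, a large error for NAD(P)H. Feeding also changes brightness, so the error would vary just when she expects a metabolic response.

I recommend the following revision.

1. Using the final probe at the power planned for the cultures, collect raw traces in saline and in the dimmest yeast suspension she expects. Include every channel, since her detectors might recover too slowly to preserve the gap.
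2. Check that the saline pulse does not saturate and has fallen to baseline before the yeast signal starts climbing.
3. If it extends into the yeast signal, try extra fiber, which adds about 10 ns of round-trip delay per meter. Subtract the saline trace if the overlap survives that change.
4. Where the pulses are distinct, start the gate in the trough and extend it past the end of the yeast decay, leaving the rising edge intact.
5. Multiply each gated time by its signal above baseline, add the products, and divide by the total gated signal.
6. From that mean, subtract the instrument response's mean arrival time, including travel to the tip and back. The result is a lifetime that no longer shifts simply because the culture brightens.

If the saline check passes, she should keep the probe and run the feeding experiment with the gated calculation.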